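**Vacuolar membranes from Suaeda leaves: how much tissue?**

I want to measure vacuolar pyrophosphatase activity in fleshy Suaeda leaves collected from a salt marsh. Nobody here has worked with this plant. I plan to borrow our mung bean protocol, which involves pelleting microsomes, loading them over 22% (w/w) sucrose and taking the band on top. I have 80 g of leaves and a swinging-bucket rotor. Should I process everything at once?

**Best answer**

Tonoplast density varies among plants, and it is not always the lightest membrane. In Salicornia bigelovii shoots it bands around 1.11–1.13 g/mL, or 26–31% sucrose, so most would sink through your cushion. That estimate covers one species, so spend part of your harvest finding the value for Suaeda.

Match the grinding buffer to leaf sap osmolality with sucrose. Load microsomes onto a continuous 20–45% (w/w) gradient and spin at 100,000 × g for about 14 hours at 4°C. Take twelve equal fractions, read each on a refractometer, and blot for V-ATPase, plasma membrane H⁺-ATPase and thylakoid PsbA. Check endoplasmic reticulum and mitochondrial markers too, because deeper cuts risk more contamination.

For the remaining leaves, keep the same buffers, pour one layer just lighter than the V-ATPase peak over one just denser, and harvest their interface.

Judge success by the share of total V-ATPase recovered as well as its enrichment. A top band can look very clean while holding little of your tonoplast.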